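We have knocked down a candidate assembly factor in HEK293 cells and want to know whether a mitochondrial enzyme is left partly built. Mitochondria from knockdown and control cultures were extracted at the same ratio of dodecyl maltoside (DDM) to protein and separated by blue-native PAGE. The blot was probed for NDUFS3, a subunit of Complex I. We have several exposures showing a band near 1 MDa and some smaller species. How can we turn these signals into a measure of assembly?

Each band arises because detergent releases a particle from the membrane, bound Coomassie G-250 gives it a negative charge, and the gradient gel sorts it by size. The antibody then reveals the particles containing its target subunit.

The bands therefore represent assembly states only if the particles survive separation. That assumption can fail for ATP synthase, where Coomassie itself can detach F1 from Fo and create an apparent intermediate. Measuring that enzyme calls for high-resolution clear-native PAGE, since swapping detergents leaves the dye in place. Here the antibody reports on Complex I, for which blue-native immunoblotting is suitable and may give better resolution. The existing blot can be used, and the calculation follows in five steps.

1. Each NDUFS3-containing particle carries one copy of the subunit. A band's signal is thus approximately S = kN, where N is the number of particles and k reflects transfer and detection. Choose an unsaturated exposure so that this proportionality can hold.
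2. Locate mature Complex I near 1 MDa using the control lane. Subtract local background and call its signal H.
3. Measure all the smaller specific bands in the same way, including any free subunit near the front. Call their sum P.
4. The share of NDUFS3 in mature enzyme is (H/k) divided by (H/k + P/k). If k is similar across bands, it cancels, leaving **assembled fraction = H/(H + P)**.
5. Calculate this fraction for each lane and compare independent knockdown and control cultures. Also compare H against a loading control, because intermediates that the cell has degraded contribute nothing to P.

In practice, transfer and antibody access differ between particles, so report the fraction as semi-quantitative. A reproducibly lower value after knockdown, with accumulation of smaller species, supports a defect in Complex I assembly or stability.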